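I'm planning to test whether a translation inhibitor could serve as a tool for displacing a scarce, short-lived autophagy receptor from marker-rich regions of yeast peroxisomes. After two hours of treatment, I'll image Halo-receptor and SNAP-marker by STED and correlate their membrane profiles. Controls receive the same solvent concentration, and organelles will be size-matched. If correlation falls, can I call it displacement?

You might worry about the solvent, but your controls cover that.

My concern is that the treatment alters a second input to your readout. Whenever that happens, groups can separate without differing in the intended property. Infected Arabidopsis plants that stay tall look resistant, for example, though they can carry more fungus, probably because faster development accompanies both.

Your second input is receptor supply. Blocking synthesis will deplete a short-lived protein, probably leaving a STED profile governed by which molecules happen to be detected. Correlation could fall with no displacement at all.

A receptor this scarce can remain visible at the membrane yet be unusable for STED correlation. Use Halo on the marker, where its denser labelling than SNAP gives a better STED outline, and measure GFP-tagged receptor confocally along that outline. Check in treated cells first that the signal is adequate. Report intensity with every coefficient, and treat near-zero values from dim peroxisomes as inconclusive.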